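When you produce a [NiFe]-hydrogenase with its own maturation proteins in E. coli BL21 in minimal medium, a borrowed nickel dose can cost you activity. Results differ between labs, so check the dose in your own system.

The soluble hydrogenase of Cupriavidus necator, made by M9 autoinduction, needs added nickel for full activity, but 1 µM NiCl2 suffices with or without the nickel permease HoxN1. Raising the dose to 25–100 µM gives no gain or lowers activity, substantially so with HoxN1. In contrast, the same organism's regulatory hydrogenase, induced with IPTG in mineral medium, gains activity up to 100 µM even with a permease, and growth in that system suffers only from 500 µM. That pattern rests on little replication, without a comparison against 1 µM.

Why the systems differ is unknown, since enzyme, medium and induction all vary. The soluble enzyme's loss might reflect toxic nickel buildup in the cell, or slower growth that delays induction and maturation.

Grow your strain in triplicate at 0, 1, 25, 100 and 500 µM NiCl2, using your own medium and induction scheme. Record final optical density and the specific activity of extracts. Do this also for other hydrogenases, rich media and bioreactors, where you shouldn't count on 1 µM being enough.

For the soluble enzyme, co-express HoxN1. It raises activity two- to threefold at 1 µM, a gain that extra nickel does not reproduce. Co-express the C. necator nickel insertion proteins HypA and HypB too. In a strain lacking these and HoxN1, higher nickel does help, but restores activity only partly.

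IPTG induction gives active regulatory hydrogenase but, on thin evidence, only inactive subunits of the soluble enzyme. A working autoinduction medium for the soluble enzyme is M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate, 1 µM riboflavin and 1 µM NiCl2. Grow at 22–25°C and harvest 36–40 hours after inoculation, checking several time points. Lyse under argon with 50 mM succinate, which together stabilize the enzyme. Assay H2-dependent NAD+ reduction anaerobically, with 5 µM NADH to remove the activation lag.

If activity is low at every dose, check induction, iron, harvest and lysis, and try HoxN1 with a fresh titration. If activity peaks or levels off at 1 µM, use that. If it keeps rising, use the lowest dose that gives full activity with acceptable growth.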